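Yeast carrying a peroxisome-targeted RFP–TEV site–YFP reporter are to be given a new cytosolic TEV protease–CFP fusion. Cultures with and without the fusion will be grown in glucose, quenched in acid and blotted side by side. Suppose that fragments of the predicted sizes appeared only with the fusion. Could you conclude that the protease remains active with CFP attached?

Model answer: Degradation by the yeast's own proteases is the obvious concern, but that would also affect the culture lacking the fusion.

The design resembles an import race, in which bands are taken to show on which side of a membrane an enzyme acted. That inference breaks down if the enzyme crosses with its target. TEV probably does enter peroxisomes on the reporter, so blots undercount import and can make fast and slow tags look alike.

Here, however, the question is only whether the fusion cuts. Some fragments may well arise inside peroxisomes, but a cut made there requires active protease just as a cut in the cytosol does.

The conclusion therefore holds. Run the blot as planned, identify the fragments against size markers, and report from their dependence on the fusion that the protease is active.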